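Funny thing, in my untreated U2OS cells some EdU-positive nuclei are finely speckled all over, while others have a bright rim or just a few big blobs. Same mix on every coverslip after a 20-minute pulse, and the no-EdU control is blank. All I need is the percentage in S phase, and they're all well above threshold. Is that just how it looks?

Yes, those are the normal replication patterns of an asynchronous culture. Fine speckles throughout the nucleus mark early S phase, when euchromatin replicates. The bright rim, often with rings around the nucleoli, is mid S, and the few large blobs are late-replicating heterochromatin. A 20-minute pulse is short enough to catch each stage separately.

Count all three as positive and divide by the total number of nuclei. Draw the nuclear masks from the DNA stain so that a blobby nucleus counts only once, and keep exposure and threshold the same across coverslips. About 300 to 500 nuclei per coverslip is plenty, with fields chosen in the DNA channel so that bright EdU doesn't steer your eye.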